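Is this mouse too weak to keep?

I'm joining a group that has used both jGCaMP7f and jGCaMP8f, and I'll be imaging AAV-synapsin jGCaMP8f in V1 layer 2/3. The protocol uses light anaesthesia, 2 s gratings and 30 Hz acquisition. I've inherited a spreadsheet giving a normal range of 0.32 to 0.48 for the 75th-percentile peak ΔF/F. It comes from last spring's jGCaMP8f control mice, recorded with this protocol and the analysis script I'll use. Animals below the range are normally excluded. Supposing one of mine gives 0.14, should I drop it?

Best answer: The size of a calcium response depends on the indicator, the stimulus and the frame rate, as well as on the neurons. That causes trouble when someone carries a normal range from one indicator to another. In lightly anaesthetized mouse V1 imaged at 30 Hz, jGCaMP8f gives grating peaks roughly 0.4 times those of jGCaMP7f at the 75th percentile, even though its single-spike response is larger. A perfectly good 8f mouse looks poor against a 7f spreadsheet.

Your spreadsheet, however, comes from 8f controls, with the same gratings, acquisition rate and analysis as your own recordings. Whatever makes 8f peaks smaller acts on both sides of your comparison and is already built into the range of 0.32 to 0.48. The group's earlier use of 7f has no bearing on those numbers.

A value of 0.14 is less than half the lower limit for comparable animals, so it is a weak recording. Apply the spreadsheet as written and exclude that mouse.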